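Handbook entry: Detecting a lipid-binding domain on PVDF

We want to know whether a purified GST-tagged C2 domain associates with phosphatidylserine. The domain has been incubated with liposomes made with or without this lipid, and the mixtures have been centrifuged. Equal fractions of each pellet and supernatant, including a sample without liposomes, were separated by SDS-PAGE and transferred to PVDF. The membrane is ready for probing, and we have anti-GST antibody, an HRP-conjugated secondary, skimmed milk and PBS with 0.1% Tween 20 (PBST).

These bands arise when protein binds liposomes in a tube, sediments with them and is later transferred from a gel. The antibody simply reports where that protein went.

1. Identify what is on the membrane. When lipids are spotted and probed with a protein, blocking first can weaken binding, possibly by covering their small head groups, so blocker and test protein are added together. Here, lipid binding finished before electrophoresis. This is an ordinary western blot, and the usual order is right.
2. Block for one hour in 5% milk in PBST, because bare PVDF would adsorb antibody.
3. Incubate with anti-GST in blocking buffer for one hour to label the domain. Wash four times for 10 minutes in PBST to remove unbound antibody.
4. Apply the secondary for one hour to supply the HRP, and repeat the washes.
5. Image by chemiluminescence below saturation, so that band intensities remain comparable.
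6. Compare the proportion pelleted across samples. Enrichment with phosphatidylserine supports binding, while the sample without liposomes reveals protein that sediments by itself.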